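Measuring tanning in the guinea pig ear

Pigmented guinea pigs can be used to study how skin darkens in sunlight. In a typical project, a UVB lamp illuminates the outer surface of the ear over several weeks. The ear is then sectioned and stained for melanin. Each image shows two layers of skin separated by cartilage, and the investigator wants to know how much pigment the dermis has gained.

Such images arise from a single cut through both surfaces, so every exposed sample arrives with an apparent control attached. Shaded tissue, however, need not stay unchanged. In C57BL/6J mouse ears, its dermal melanin can fall below normal while the total for both faces stays roughly steady. Subtracting one face from the other then roughly doubles the gain. This evidence comes from one laboratory, and guinea pigs may differ, so the shaded face must be tested.

Include matched, sham-irradiated animals, and stain and threshold all sections together. Outline dermis and epidermis separately on each face. Express melanin-positive area per millimeter of ear length, which thickening does not dilute, and average within animals.

Next calculate three treated-to-sham ratios with confidence intervals: outer dermis, inner dermis, and their sum. The first measures the local response. The second tests the supposed control: if it is one half, a baseline-adjusted within-ear ratio is inflated twofold. Only the third can establish a net dermal gain. Without shams, the sections support only a statement of asymmetry.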